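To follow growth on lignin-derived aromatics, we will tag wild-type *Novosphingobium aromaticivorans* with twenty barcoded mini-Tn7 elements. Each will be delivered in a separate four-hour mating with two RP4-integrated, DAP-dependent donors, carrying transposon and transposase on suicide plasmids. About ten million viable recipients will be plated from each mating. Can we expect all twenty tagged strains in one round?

Review: The plan requires a rare event to succeed twenty times at a fixed sample size. Where efficiency swings between attempts, the worst attempts decide whether a set is complete, however good the average.

Triparental Tn7 delivery appears erratic in this species and can fall to about one integrant per ten million cells. Some plates may be well populated while others have one colony or none, so expect gaps that might be blamed on particular barcodes.

Include a fourth strain with an RP4 helper plasmid such as pEVS104, also DAP-dependent. It improves recovery here, and in *Rhodobacter sphaeroides* it recovers integrants where three strains can give none. Why it helps donors that already have RP4 is unknown. At OD600 3, mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Mate for four hours at 30°C and plate the concentrated remainder too.

If gaps persist, try pre-expressing tnsABCD from a curable pBBR1 plasmid. Its substantial benefit is established only in *Rhodobacter*, so compare frequencies with and without it on one barcode first.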